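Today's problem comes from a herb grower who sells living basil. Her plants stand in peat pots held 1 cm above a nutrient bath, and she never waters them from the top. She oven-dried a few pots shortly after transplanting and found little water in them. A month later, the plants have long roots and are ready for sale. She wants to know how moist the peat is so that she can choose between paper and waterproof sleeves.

Her early measurement cannot tell her, because roots have since crossed the gap. When even three cling together, the spaces between them can wick enough solution to keep peat above 70% water by volume. Pots without bundles may stay dry. She should look underneath without lifting, sort pots by whether roots in the bath are absent, separate or bundled, and oven-dry some of each. Grams lost per cubic centimetre of pot, times 100, gives percent water. Evidence across crops is thin, so those measurements should decide her packaging.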